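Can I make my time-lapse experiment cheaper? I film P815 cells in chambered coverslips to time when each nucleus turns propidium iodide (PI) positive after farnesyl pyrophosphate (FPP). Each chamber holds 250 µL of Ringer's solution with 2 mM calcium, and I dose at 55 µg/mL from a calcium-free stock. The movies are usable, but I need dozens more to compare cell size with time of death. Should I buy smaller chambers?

Best answer: Try giving the FPP first and the calcium last. The cells do need calcium to die, but FPP can precipitate in your Ringer's, so some probably never reaches them. Your calcium-free stock stops protecting it the moment it enters the chamber. That chemistry is the same on a microscope as in a plate reader.

1. Wash the cells twice with calcium-free PBS, then take them up in 0.9% NaCl containing about 2.5 µg/mL PI.
2. Load 200 µL per chamber, let them settle, and capture baseline images.
3. Gently mix in 50 µL of FPP made up in saline at five times the final dose. Try final doses of 6, 9, 12, 18 and 30 µg/mL, as the response is steep.
4. Leave each chamber for 10 minutes. Nuclei should stay dark.
5. Add 5 µL of 100 mM CaCl₂ to reach about 2 mM, and mix carefully. Call this time zero.
6. Image immediately and about every 30 seconds for an hour. Score when each nucleus lights up, leaving out cells that were already positive.
7. Run FPP-only and calcium-only chambers under the same illumination. Neither should gain PI. Look for precipitate in transmitted light too.

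You can expect death to become detectable around 9–12 µg/mL, whereas buffers that already contain calcium tend to need 30–60 µg/mL. At the bottom of that range, onset may take most of the hour, so you might prefer 12–30 µg/mL to collect enough events.

It isn't proven that order accounts for the whole saving, because moving to saline changes other ingredients. You can check with two saline chambers given opposite orders. Retitrate if you switch cell lines, and don't report these doses as potency in tissue, where calcium is always around.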